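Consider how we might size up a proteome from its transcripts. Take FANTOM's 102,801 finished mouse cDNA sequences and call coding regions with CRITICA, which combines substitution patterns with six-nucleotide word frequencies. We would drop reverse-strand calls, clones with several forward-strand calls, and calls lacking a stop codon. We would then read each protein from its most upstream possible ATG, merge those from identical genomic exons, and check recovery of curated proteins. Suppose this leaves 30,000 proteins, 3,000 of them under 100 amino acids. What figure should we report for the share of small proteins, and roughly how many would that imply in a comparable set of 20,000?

Let's start with what could put a long protein in the short bin. A sequencing error can shift the frame and create an early stop, and because long proteins outnumber short ones about nine to one, a small leak matters. To account for half of our 3,000, we would need roughly 5% of the long proteins to be miscounted this way.

These are finished sequences, so let's allow roughly one error per 10,000 bases, with only a minority being insertions, deletions or new stops. The damage must also fall within about 300 bases of one end of the coding region to leave a short piece. That gives us perhaps 0.5% of clones. Many would then show a second coding stretch and fail our multiple-call filter, or yield only the longer piece. Even allowing for faulty clones escaping the merge, we would expect at most a few hundred entries, or about one percentage point. Comparing the short calls with the genome would identify most of them.

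Next we ask whether the caller invents or misses short proteins. Chance reading frames rarely show both protein-like substitutions and coding hexamer usage, so they are unlikely to supply thousands of calls. Very short or poorly conserved proteins will sometimes be missed, and our recovery of short curated proteins gives an optimistic measure of that loss.

Finally, we should be clear about our unit. Merging identical exons leaves alternative transcripts separate, so many short entries may be variants from genes that also encode longer proteins. That affects how we label the result.

We should report 3,000 out of 30,000, or about 10%, implying roughly 2,000 small proteins in a comparable set of 20,000. These are distinct predicted proteins, including isoforms, so the figure should not be read as 2,000 separate small-protein genes.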